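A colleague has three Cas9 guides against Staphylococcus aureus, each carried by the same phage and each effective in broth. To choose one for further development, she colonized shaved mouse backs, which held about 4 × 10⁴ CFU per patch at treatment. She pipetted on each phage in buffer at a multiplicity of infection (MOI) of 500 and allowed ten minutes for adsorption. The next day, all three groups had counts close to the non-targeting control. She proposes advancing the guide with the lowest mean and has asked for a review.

These counts cannot yet rank the guides, because none may have had a chance to act. A small volume of buffer dries on skin in roughly 15 minutes. That may allow adsorption, but the bacteria must then make Cas9 and guide RNA, and killing takes hours. Drying probably suppresses this expression, so the lowest mean could be noise. She should repeat the comparison in a hydrogel that keeps the patches moist.

1. Select a sterile, water-based gel free of antimicrobials. Check that the phages stay active in it and that the strain survives it.
2. Multiply MOI by CFU at treatment to get the dose, here 2 × 10⁷ particles. Dividing by a stock volume of 0.01 mL gives a required titer of 2 × 10⁹ particles/mL.
3. Shortly before dosing, fold those 10 µL into about 40 µL of gel. Make matching non-targeting and phage-free gels, since moisture alone can alter growth.
4. Cover each anesthetized mouse's entire patch using a positive-displacement pipette. Leave it wet, and let the animal wake alone, away from loose bedding.
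5. Pilot this first to see whether the patch stays moist for as long as killing takes in broth. If the gel dries or is groomed away, give every group more gel or a non-absorbent cover, and recover bacteria from the covers at harvest.
6. Score each guide as mean log₁₀ CFU with non-targeting phage in gel minus mean log₁₀ CFU with that guide in gel. Rank the guides only if their differences exceed the uncertainty.

Support for this approach is narrow, and gel may also help through better retention or contact. Keeping a targeting and a non-targeting group in buffer will show whether the vehicle matters for her phage. She should discard no guide until hydration has been checked.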